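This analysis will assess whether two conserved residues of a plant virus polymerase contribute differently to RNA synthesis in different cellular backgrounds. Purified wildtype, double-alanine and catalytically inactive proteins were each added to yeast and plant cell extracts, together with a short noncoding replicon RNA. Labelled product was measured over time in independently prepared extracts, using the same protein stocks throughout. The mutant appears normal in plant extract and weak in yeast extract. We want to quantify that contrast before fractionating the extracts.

Product accumulates in these reactions as the added polymerase copies the supplied RNA, so each reading reflects the enzyme's activity in that extract, together with any loss of product to degradation.

In cells carrying a replicon that encodes its own polymerase, the same pattern would require sequencing RNA from the permissive host. There, copying errors can restore the original residues, and the restored genomes can overtake the mutant and produce a normal signal. Here, the substitutions reside in purified protein and the template encodes nothing. No copying error can yield wildtype enzyme. We will therefore attribute the activity to the protein added and proceed with a standard rate comparison, without screening for revertants.

1. We will quantify full-length product at each time and subtract the matching inactive-enzyme value, which accounts for background labelling by the extract.
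2. We will fit a slope to the early, linear part of each time course. Plateau readings will be excluded, since a slower enzyme can eventually reach the same yield.
3. For each extract preparation, we will divide the mutant slope by the wildtype slope at equal protein concentration.
4. We will estimate the contrast as the mean log ratio in plant extract minus the mean log ratio in yeast extract, with a 95 percent confidence interval. Independent preparations will be the replicates, and duplicate tubes will be averaged.
5. We will compare wildtype rates between extracts to confirm that both assays can resolve a partial defect. Mutant rates below detection will be reported as upper bounds.
6. We will immunoblot samples taken before and after incubation to check whether either extract preferentially degrades the mutant protein.

If the interval excludes zero and both assays are within range, we will conclude that the effect of the substitutions depends on the extract. Fractionation will then go ahead, guided by whether the blots point to protein loss or to reduced activity of intact enzyme.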